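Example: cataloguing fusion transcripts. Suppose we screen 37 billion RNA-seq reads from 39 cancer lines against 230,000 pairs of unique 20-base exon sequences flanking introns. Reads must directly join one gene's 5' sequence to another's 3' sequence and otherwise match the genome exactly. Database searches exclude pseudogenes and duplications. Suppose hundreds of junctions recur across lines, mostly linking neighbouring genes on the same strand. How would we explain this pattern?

Let's ask what could join two exons besides the cell. Fragmentation makes loose ends and ligase can connect them, so 37 billion reads will contain accidental chimeras. But those joins would rarely fall exactly at two splice boundaries, and they would pair abundant transcripts from anywhere in the genome. Once RNA is extracted, ligase cannot tell which genes were neighbours. PCR can amplify an accident and index misassignment can spread it between samples, but neither creates a preference for same-strand neighbours.

Reverse transcriptase can also switch templates at similar sequences, and neighbouring genes are sometimes paralogues. Our unique sequences, exact matching and exclusion of duplications should leave few such cases, far short of hundreds.

Could we be seeing DNA deletions? A few are possible, but independent cancer lines are unlikely to share hundreds of local rearrangements.

We would therefore explain most of the pattern as transcriptional read-through followed by splicing. Polymerase continues past the upstream gene into its neighbour, and the spliceosome joins their exons. We expect the upstream gene to supply the 5' part, often joining its penultimate exon to the neighbour's second. These are real chimeric RNAs, although recurrence alone doesn't make them functional or cancer-specific.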